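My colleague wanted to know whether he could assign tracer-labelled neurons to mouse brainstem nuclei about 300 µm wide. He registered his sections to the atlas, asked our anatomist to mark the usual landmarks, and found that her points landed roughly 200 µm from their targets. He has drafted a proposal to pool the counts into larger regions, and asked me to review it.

Those distances arise in two steps: a person picks a spot, then software moves it. Her contribution can dominate, however repeatable she is, yet it never displaces his neurons.

Before pooling, he should make sections from the atlas with known, realistic distortions, register them unchanged, and have her mark them blind. He should report her marks' error under the true mapping, the software's error at the true points, and her marks' error under the fitted mapping. The second, although optimistic, bears on assigning neurons. If the first approaches 200 µm, his measurement alone does not justify pooling.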